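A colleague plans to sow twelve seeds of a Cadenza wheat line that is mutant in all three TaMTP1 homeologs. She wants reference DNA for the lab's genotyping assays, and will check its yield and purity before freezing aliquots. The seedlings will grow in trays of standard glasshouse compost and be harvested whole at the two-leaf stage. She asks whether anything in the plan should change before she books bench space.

Her plan is sound. Compost becomes a problem when this line has to reproduce, because zinc toxicity leaves Cadenza triple knockouts male- and female-sterile even with no zinc added. Anyone who wants grain from them should grow them in sand and perlite on very low-zinc feed. Her seedlings, however, will be harvested at two leaves, long before they flower, and the zinc in the compost will not alter their genotype. She should book the bench, sow in compost, and extract and check the DNA in the usual way.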